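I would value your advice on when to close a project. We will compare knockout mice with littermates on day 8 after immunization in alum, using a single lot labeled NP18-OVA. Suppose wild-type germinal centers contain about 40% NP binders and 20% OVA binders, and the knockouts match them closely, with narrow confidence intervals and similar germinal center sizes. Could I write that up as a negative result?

Yes. A negative result becomes suspect when a heavily loaded conjugate all but shuts OVA-specific cells out, leaving no room to see NP dominance increase. In your scenario, a fifth of wild-type germinal center cells bind OVA. Regardless of the number on the vial, both competitors are present and their ratio is free to move either way, so exclusion of OVA binders gives you no reason to repeat the work.

Present both frequencies, their ratio and germinal center size per animal, and report no detectable change in competition with this lot on day 8.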